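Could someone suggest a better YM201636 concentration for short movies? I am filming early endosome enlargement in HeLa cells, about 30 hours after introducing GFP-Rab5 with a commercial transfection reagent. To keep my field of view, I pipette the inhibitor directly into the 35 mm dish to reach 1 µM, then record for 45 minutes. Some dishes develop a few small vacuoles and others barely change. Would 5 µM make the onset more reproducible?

Stay at 1 µM for now. A few small vacuoles is normal at 45 minutes. The inconsistency may come from pipetting YM201636 into medium containing transfection reagent, where it can precipitate and leave each dish with a different dose. Even your responding dishes could be underdosed.

Do **three or more washes before choosing your field**, since a single swap leaves residue and waiting 30 hours is no guarantee. Have at least 8 mL of warm complete medium ready per dish. Take off the old medium, then add, rock and remove 2 mL each time without letting the cells dry. Do likewise for controls. Make the drug up in unused medium and count its addition as time zero.

The precipitation has only been noted informally, so test your own reagent. Scan for particles after addition and before recording, alongside a transfected DMSO control, and see whether reagent-only cells vacuolate less than untransfected ones given the same drug mix. If either happens, add washes before you touch the concentration.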